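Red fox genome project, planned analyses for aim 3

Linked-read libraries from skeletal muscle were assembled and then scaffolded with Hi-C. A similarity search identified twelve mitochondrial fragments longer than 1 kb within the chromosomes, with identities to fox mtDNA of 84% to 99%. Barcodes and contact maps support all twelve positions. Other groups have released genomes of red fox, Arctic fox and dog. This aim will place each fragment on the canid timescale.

No fragment will receive a date until its identity has been reproduced independently. Barcodes and contacts establish where it lies, but its interior may have acquired bases from the plentiful mitochondrial reads in muscle. A rise from roughly 90% to 98% identity would cut a distance-based age to a fifth. Most fragments will probably pass, and the cause of such discrepancies has not been demonstrated, but only a comparison can show which are affected.

**Verification.** Each locus will be retrieved by its flanks from independently built canid assemblies. Only directly joined flanks will count as an empty site. All copies will be aligned to the same mitogenome, doubled end to end so that matches can cross the origin. The principal output will be a table of identity by locus and assembly. Any value several points above its orthologues will be flagged, particularly when other red foxes give the lower figure.

Flagged loci, and those without a second copy, will be resequenced from amplicons anchored in the nuclear flanks. Unresolved loci will be listed as "identity unverified, possibly much older than implied".

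**Bounds.** An insertion shared between species predates their separation, whereas a clean empty site suggests a later arrival. Several genomes will be consulted to guard against introgression and assembly errors.

**Calculation.** Only alignments over 150 bp and outside the control region qualify. For insertions younger than about 10 million years and over 80% identical, the clade's ancestral mitogenome will be reconstructed. Among positions where it differs from the modern one, f is the proportion at which the fragment matches the modern state. Age equals (1 − f) × T, with T the ancestor's age.

Older insertions will be dated as K/(Vmt + Vnuc), using the Kimura distance K from mtDNA and a Vnuc of 2.2 × 10⁻⁹ per site per year. Vmt will be the mean, across species pairs, of the same segment's distance over twice their divergence time.

**Reporting.** Estimates often miss their bounds, so each will be given as a range and compared with those bounds and its placement in a mitochondrial tree. Near-identical fragments shared with distant canids will be rechecked.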